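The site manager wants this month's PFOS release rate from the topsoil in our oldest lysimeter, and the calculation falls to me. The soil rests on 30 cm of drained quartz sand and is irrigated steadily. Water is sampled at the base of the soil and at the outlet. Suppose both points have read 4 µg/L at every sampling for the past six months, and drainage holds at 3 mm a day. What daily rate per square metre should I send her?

The concentration entering the sand matches the concentration leaving it, and both have stayed level for months. That settles how I treat the outlet.

I would be wary if this were a young lysimeter. Clean quartz sand in a thick, unsaturated layer takes PFOS out of topsoil leachate, holding off the main rise for months, so early outlet samples can badly underreport what the soil loses. For a new build, I would measure the layer's lag at realistic flow against the expected drainage and, if it mattered, try reducing or dropping the sand on a small scale.

Here, though, the same flow carries the same concentration in and out. The bed has stopped gaining PFOS, so today's leachate reflects today's release. Whatever it stored earlier would belong in a mass balance covering the whole run, but she is asking only about the present rate.

The ordinary product of concentration and drainage will do. Since 3 mm is 3 L per square metre, I multiply 3 by 4 and send her 12 µg per square metre per day, uncorrected.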